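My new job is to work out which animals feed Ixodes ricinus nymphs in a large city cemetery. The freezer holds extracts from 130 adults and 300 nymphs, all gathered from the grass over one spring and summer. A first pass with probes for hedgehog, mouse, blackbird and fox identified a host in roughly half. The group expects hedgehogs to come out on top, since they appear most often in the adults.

Before ranking anything, I need to ask which meal an adult reveals. Its larval host's DNA can persist across two molts and may appear about as frequently as its nymphal host's. Since meals are often missed, even hedgehog alone could be larval. I will record adult hits as "larval or nymphal meal, stage unresolved," and accept two hosts when blanks are clean and cross-hybridization is excluded.

After running the extracts in triplicate, I will calculate each host's share of all detections separately by stage, counting it once per tick. The nymphs give me the larval share, L, and the adults give the mixed share, A. With comparable cohorts and detectability, the nymphal share is roughly (A − fL)/(1 − f), where f is the larval fraction of adult detections. I will vary f widely, dropping values that produce negative shares. Hedgehogs rank first only if they lead throughout.

Carryover rests on little evidence and labs report differing results, so I will check my conclusion against nymphs removed from the cemetery's animals.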